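Read hastily, a low glucose yield says that a cellulose powder contains less cellulose. With coarse, agglomerated grades, however, some powder never dissolves in the acid used for analysis, probably because penetration is slow. Milling and longer swelling recover more glucose and correct the apparent composition.

Flat calcium traces from a living kidney's collecting ducts invite a similar mistake. Dye injected beneath the organ's capsule hardly labels these cells, probably because it fails to get there, and local micropuncture is needed. In both examples, an apparent property of the sample reflects how the reagent was delivered.

Consider a worked case.

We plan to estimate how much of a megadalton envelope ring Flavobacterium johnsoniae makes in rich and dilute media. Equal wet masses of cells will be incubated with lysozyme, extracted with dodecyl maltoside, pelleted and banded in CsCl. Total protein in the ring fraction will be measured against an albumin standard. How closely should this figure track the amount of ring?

The figure relies on a treatment working completely inside material that has not been opened. Protected portions tend to escape such treatments, to a degree that can vary among samples. The wall is our undissolved powder or unlabelled duct, and lysozyme is the agent that falls short.

Unlike the glucose value, though, this reading is likely to be too high. Remnants of wall probably keep OmpA-like proteins assembled in particles that share the ring's fraction, and these can supply most of its protein. A difference between media might then reflect digestibility and be reported as regulation.

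The wall should be digested once detergent has laid it bare. Lyse the cells first, clarify, and sediment at 140,000 × g for 40 minutes. Resuspend in buffer containing 1% dodecyl maltoside, 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme, and warm to 37 °C for 15 minutes. Sediment again and discard the supernatant before running the gradient. Use total protein only after SDS-PAGE and mass spectrometry confirm that ring subunits dominate the fractions from both media.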